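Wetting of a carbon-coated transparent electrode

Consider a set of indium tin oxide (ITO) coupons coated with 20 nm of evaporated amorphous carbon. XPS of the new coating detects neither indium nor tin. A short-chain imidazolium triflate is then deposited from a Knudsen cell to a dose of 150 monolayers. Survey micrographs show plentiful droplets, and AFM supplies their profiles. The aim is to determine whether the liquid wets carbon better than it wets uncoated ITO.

These profiles describe carbon only if the coating has survived the liquid. An ionic liquid can displace thin evaporated carbon, so coverage must be checked again after deposition. At this thickness, exposed ITO should be anticipated by about 100 monolayers of a short-chain triflate, or 200 of a bistriflimide. Measuring there probably makes carbon appear less wettable, an error of unknown size that replication cannot remove.

1. Prepare coupons at 25, 50, 100, 150 and 200 monolayers. The monolayer thickness, typically 0.7–0.8 nm, is h = [M/(N_A ρ)]^(1/3), where M is molar mass, N_A is Avogadro's constant and ρ is density. Dose uncoated coupons in parallel and retain undosed examples of both kinds.

2. Inspect the surface between droplets and inside pinholes by SEM at 20,000–100,000×. This is the decisive step. Warning signs include the grain pattern of ITO, carbon that has drawn back, and very small droplets among large ones.

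3. Confirm suspected openings by seeking AFM steps near 20 nm. A renewed ITO signal in XPS is supporting evidence, but its absence is inconclusive because liquid can mask it.

4. Reject damaged areas and the coating's borders, where liquid can work underneath. Adjacent bare ITO may carry enlarged droplets and cannot replace a separate control.

5. Compare the two surfaces at an equal dose below the onset of damage. Here, 50 monolayers is a reasonable candidate, subject to imaging. If every coupon is damaged, report apparent angles on an altered surface and repeat with less liquid before calculating adhesion.

6. Interpret the series as a whole. A continuous film can precede droplets, which may then stand on a wetting layer despite strong attraction to carbon. Compare roughness as well, since coating may add a couple of nanometres.

These dose limits rest chiefly on qualitative SEM, which leaves open whether the carbon disperses or detaches and contracts. Establish them anew for each liquid, support and coating process. Bulk graphite and strongly bonded carbon should not be presumed to fail similarly.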